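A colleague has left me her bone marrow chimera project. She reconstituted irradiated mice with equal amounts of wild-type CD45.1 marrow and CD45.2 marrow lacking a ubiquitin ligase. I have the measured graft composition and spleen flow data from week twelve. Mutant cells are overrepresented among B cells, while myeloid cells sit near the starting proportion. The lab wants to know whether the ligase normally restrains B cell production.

I first need to know what healthy CD45.2 marrow would have done against this competitor. Congenic background can shift one lineage alone. When mature lymphocytes go into CD45.2 Rag1−/− hosts, for instance, wild-type CD45.1 CD8+ cells can outnumber their wild-type partners severalfold while CD4+ and B cells remain even. That observation has a narrow evidence base, and I cannot borrow its size or direction for marrow. Chimeras have their own reported biases, including one favoring CD45.2 B cells. My balanced myeloid cells therefore settle nothing.

I will make mutant and wild-type littermate chimeras side by side, using the same CD45.1 marrow, host strain, sex, irradiation, dose and harvest date. For every animal and lineage, I will calculate log2 of the final CD45.2/CD45.1 ratio divided by the graft ratio. Assuming background and gene effects multiply, the mutant mean minus the littermate mean estimates the ligase's effect. Its confidence interval should treat experiment as a block.

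Any remaining advantage should survive a marker swap. For now, I cannot separate the B cell excess from strain background.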